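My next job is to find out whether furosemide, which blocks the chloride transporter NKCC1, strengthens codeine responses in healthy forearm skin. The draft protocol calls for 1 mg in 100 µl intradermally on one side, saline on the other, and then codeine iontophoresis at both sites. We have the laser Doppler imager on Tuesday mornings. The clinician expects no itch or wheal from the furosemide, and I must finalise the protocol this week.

The draft needs sites that get an injection and no codeine. A lack of itch and wheal tells me little about perfusion. I should expect about 3 cm² of flare from saline and a further 3–4 cm² from this dose, which could pass for a stronger codeine response.

1. I will first give furosemide alone and 100 µl of saline on opposite arms, using both 0.1 mg and 1 mg. Itch and wheal will each get their own record.
2. I will scan about 25 cm² at each site before injecting, then once a minute for ten minutes.
3. Each site's cutoff will be its baseline pixel mean plus two standard deviations. The contiguous pixels above it around the injection, multiplied by pixel area, give the flare.
4. I will plot drug minus saline within each volunteer over time. The excess should grow with dose, from perhaps 1.5 cm² at 0.1 mg.
5. The main experiment will include all four conditions at matched delays. My estimate of sensitisation will be (furosemide with codeine − saline with codeine) − (furosemide alone − saline alone).

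If the two brackets are similar, I have not shown sensitisation, however large the treated flare looks. Even a nonzero remainder needs care, since overlapping patches need not add linearly.

The expected sizes rest on thin evidence, and other groups' findings are mixed. I will treat the first four steps as a pilot to check that the effect occurs here, and use the spread of the paired differences to decide how many people to recruit.

I also cannot credit any excess to NKCC1 yet. The injectable solution is alkaline, and saline does not control for that. A pH-matched vehicle would help test the formulation, and a locally anaesthetised site would help show whether nerves are involved.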